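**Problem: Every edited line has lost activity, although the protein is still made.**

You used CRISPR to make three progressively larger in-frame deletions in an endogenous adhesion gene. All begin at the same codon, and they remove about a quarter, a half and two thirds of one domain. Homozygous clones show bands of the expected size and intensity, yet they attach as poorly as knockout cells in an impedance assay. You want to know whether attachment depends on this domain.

**Possible cause:** Each allele leaves a piece of the domain behind. That piece may misfold, misdirect the protein or inhibit it, none of which a normal band excludes. All three lines could share this defect, and a larger deletion could restore attachment.

**Remedy:** Make an allele that removes the entire domain. Locate its edges from a structure prediction and conservation, and try two or three nearby junctions that preserve the reading frame, splicing and any signal peptide. Express attachment as a percentage of the parental line, with the knockout set to zero, and plot it against deletion length. Include clones whose protein is mislocalized. Confirm even weak recovery in independently edited clones.

**Interpretation:** If attachment returns, the domain is dispensable in this assay, and you should report how much activity is lost. If several complete deletions fail at normal abundance, a requirement is more credible, particularly if the protein still binds its partners. How often larger deletions recover is unknown, so record the requirement as unresolved until you have tested yours.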